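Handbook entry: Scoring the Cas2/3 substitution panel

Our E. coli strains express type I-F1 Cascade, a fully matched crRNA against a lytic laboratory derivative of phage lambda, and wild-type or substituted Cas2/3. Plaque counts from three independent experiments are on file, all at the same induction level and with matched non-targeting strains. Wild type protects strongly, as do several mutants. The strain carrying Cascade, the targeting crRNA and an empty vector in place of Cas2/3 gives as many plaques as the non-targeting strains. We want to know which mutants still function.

Most people would begin by comparing each mutant's efficiency of plating with that of wild type, and here that is the right analysis.

1. Look at the strain lacking Cas2/3, because it shows what protection requires. Plaques mislead when Cascade binding is enough to stop the phage, as can happen with type I-F1 Cascade and M13. Our empty-vector strain is fully susceptible, so protection depends on Cas2/3 and the existing counts will serve.

2. Calculate each titre as plaques divided by the product of the volume plated and the dilution. This puts all plates on one scale.

3. Divide the titre on each targeting strain by that on its non-targeting partner. Calculate this efficiency of plating within each experiment so that differences in phage input cancel.

4. Compare the mutants with wild type and empty vector, allowing for replicate scatter. Score them as functional if they match wild type, impaired if they fall between, and without detectable function if they match empty vector.

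5. Report the scores with the phage, spacer and induction level, since dependence on Cas2/3 was established under those conditions.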